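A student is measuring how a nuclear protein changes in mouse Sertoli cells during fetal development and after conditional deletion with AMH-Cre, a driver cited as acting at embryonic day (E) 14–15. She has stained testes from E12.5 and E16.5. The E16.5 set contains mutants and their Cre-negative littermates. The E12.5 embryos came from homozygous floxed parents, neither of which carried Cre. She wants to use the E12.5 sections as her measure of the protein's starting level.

An early baseline is risky when the embryos carry AMH-Cre. Published deletion dates show only that recombination has happened by then, and this driver can label essentially all Sertoli cells by E12.5, with protein loss about a day later. Results differ between laboratories, so anyone dating onset should check their own colony with a reporter, starting before E12.5.

These E12.5 embryos have no Cre, so their floxed alleles are intact. Use them as planned. Stain all sections together, measure nuclear intensity, average within each embryo, and compare the E16.5 mutants with their littermates.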